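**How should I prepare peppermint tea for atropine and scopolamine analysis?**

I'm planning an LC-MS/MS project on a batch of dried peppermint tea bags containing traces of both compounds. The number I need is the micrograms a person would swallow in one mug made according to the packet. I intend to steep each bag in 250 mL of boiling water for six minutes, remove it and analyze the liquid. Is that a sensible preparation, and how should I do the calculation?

Yes, brew it in water as planned.

Water is a concern in a neighboring job, which is measuring tropane alkaloids in the dry tea by citrate QuEChERS. There, spiked leaves give smaller peaks with equal volumes of water and acetonitrile than with acetonitrile only, so a new method should start dry. You want the amount in the mug, though. Brewing is the process you are measuring, and whatever stays in the bag is rightly left out. Extracting the leaves with acetonitrile would answer a different question.

Here is how I would do it.

1. Take several bags from across the batch and brew each separately. Weed fragments are unevenly distributed, so bags can differ a lot.
2. Follow the packet, keeping water volume, temperature and time constant. Handle every bag alike, including whether you stir or squeeze it.
3. Remove the bag, let the drink cool and measure its volume, since the leaves retain some water.
4. Mix the drink and centrifuge an aliquot for analysis.
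5. Brew alkaloid-free peppermint in the same way and prepare your calibration standards in that infusion. Add isotope-labeled internal standards to samples and calibrants if you have them.
6. Run a blank infusion, plus infusions spiked after brewing, to confirm accuracy at the lowest level you need to report. If you need a concentration step, take these controls through it too.
7. Multiply the concentration in the drink, in micrograms per liter, by the recovered volume in liters. That gives micrograms per mug for each compound.

Do not adjust the answer upward for alkaloid remaining in the leaves, because nobody drinks that part. Go ahead with your six-minute brew, and report the mean and range per mug together with the brewing conditions.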